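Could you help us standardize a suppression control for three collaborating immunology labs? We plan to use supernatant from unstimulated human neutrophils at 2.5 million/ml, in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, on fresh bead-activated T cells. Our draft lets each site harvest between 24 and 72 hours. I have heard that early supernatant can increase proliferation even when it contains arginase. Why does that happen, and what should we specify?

The supernatant has a stimulatory effect that wins until arginase has depleted enough arginine. It therefore boosts at 24 hours despite substantial enzyme activity, suppresses at 48 and abolishes proliferation at 72. The stimulus is probably a small substance released by neutrophils, though nobody has identified it.

Have every site measure proliferation in supernatants made with and without 1 mM nor-NOHA from the start, alongside unconditioned and inhibitor-only media. Blocking arginase should turn late suppression into a boost. Fix your harvest at 72 hours, and accept batches on measured suppression that the inhibitor prevents.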